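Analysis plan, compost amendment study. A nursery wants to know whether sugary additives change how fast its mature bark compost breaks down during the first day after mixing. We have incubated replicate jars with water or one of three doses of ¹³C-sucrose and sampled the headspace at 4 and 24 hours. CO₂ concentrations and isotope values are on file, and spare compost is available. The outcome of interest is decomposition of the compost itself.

Decomposition will be judged from two fluxes. Microbes may respire sucrose in place of compost carbon while degrading compost for nitrogen, so the gas data alone could point the wrong way.

We will repeat the incubation with parallel, moisture-matched extraction jars for every treatment, mixing in a little 99 atom% ¹⁵NH₄Cl (about 3 mg N/kg). Separate sets will be extracted in 1 M KCl at 0, 4 and 24 hours. Ammonium will be diffused onto acid traps to measure its amount (M) and ¹⁵N atom% excess (E).

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), where t is elapsed time.

Compost CO₂ = total CO₂ × (A_sucrose − A_amended)/(A_sucrose − A_control), where A is atom% ¹³C.

Each will be reported as amended minus control. Agreement will support faster or slower breakdown. Lower compost respiration with higher mineralisation will be reported as decoupling, with no claim of slower decomposition. Extra ammonium will count as suggestive only, since microbial turnover also supplies it.

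Support for this pattern is limited and comes from forest soil, so we will pilot the highest dose in compost.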